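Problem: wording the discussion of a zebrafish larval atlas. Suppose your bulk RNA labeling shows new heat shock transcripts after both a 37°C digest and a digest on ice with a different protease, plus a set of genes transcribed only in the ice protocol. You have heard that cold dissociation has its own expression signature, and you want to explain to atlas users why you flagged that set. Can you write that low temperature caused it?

Only as a candidate explanation. You changed the enzyme along with the temperature, and either might account for those genes. You can state outright that larvae digested on ice keep transcribing heat shock genes and a set particular to that protocol, and that warm digestion induces stress genes. The cold procedure most likely provokes its heat shock transcription too. Before presenting any shared stress transcript as native, compare its abundance with larvae homogenized at collection. In the discussion, call the flagged set "specific to the cold protocol" and name both candidate causes.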